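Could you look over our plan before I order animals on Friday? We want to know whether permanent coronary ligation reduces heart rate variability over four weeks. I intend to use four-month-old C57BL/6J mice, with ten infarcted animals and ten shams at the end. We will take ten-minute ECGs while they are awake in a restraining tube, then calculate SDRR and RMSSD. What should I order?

Order C57BL/6 × 129 F1 hybrids, such as B6129SF1/J. Restrained C57BL/6 mice have so little variability that infarction barely lowers either readout. Hybrids start three to four times higher and can fall by roughly 60–80%. Expect to lose about half after infarction, so ten survivors means about 25 males or 20 females, plus shams.

Results differ between laboratories, so before operating, record hybrids beside a few C57BL/6 mice in your own tubes. Confirm a severalfold gap, and check that ten per group would detect a smaller fall.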